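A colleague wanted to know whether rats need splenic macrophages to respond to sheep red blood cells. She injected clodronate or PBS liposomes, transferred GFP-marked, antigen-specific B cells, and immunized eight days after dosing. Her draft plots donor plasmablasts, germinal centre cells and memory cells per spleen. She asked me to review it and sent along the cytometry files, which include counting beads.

Divide each donor subset by total B cells in the same spleen, keeping CD19-low plasmablasts in the gate. Clodronate can drain the whole B cell pool despite that wait, so her plots could make general loss resemble failed priming. She should report total B cells separately and, if they fell, lead with the normalized values. Unimmunized recipients of both treatments will show whether donor cells track the pool; if their numbers hold while host cells fall, she should keep counts. The evidence comes from mice and varies between laboratories, so her rats need these checks.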